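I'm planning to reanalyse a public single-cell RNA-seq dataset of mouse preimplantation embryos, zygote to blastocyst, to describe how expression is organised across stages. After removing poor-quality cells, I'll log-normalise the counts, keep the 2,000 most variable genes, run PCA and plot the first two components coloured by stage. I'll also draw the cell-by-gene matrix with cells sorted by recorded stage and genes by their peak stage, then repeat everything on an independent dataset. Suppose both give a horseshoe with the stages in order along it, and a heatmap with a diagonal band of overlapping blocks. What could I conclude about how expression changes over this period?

The horseshoe catches my eye, because it is the familiar arch that PCA gives when genes rise and fall in succession along one gradient. Distant stages share few of their highly expressed genes, so the distances between them level off and the sequence bends. I therefore wouldn't read the second component as a separate programme, or the converging tips as blastocysts returning towards a zygotic state.

Could PCA have manufactured the progression as well? It is a linear projection that never sees your stage labels. Unrelated groups might happen to fall on a curve, but they would have no reason to do so in developmental order in two independent datasets. That ordering has to come from neighbouring stages having more similar expression.

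Sorting genes by peak stage does guarantee some diagonal in the heatmap, so the informative feature is the overlap. Genes that peak at one stage remain high in adjacent stages, which the sorting doesn't impose and which is just the structure that produces an arch.

You can conclude that expression turns over in a reproducible order from zygote to blastocyst, with successive, overlapping sets of genes rising and falling. That fits maternal transcript clearance, zygotic genome activation and the later blastocyst programmes. Stage-by-stage sampling won't tell you how abrupt each transition is, but developmental progression is the dominant pattern in these data.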